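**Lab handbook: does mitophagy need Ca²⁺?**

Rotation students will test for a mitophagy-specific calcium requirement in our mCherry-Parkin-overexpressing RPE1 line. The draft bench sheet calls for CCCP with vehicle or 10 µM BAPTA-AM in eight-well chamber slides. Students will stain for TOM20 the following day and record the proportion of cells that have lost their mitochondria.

The detail to catch is the 10 µM dose, which markedly reduces all-round autophagic flux in these cells and so cannot reveal a mitophagy-specific requirement.

1. **Change the sheet to 5 µM.** Clearance is still inhibited, though less, and flux shows no detectable change.
2. **Treat for 3 h, then allow 21 h in fresh medium.** This timing works for scoring, but washout is not a proven way to protect flux.
3. **Check flux before using another dose or line.** Blot lipidated LC3 from vehicle and chelator wells, with and without CCCP, each with and without 200 nM bafilomycin A1. Require a clear rise in vehicle, and reduce any dose that shrinks it. This catches large losses but may miss slight ones.
4. **Score slides without bafilomycin,** which itself blocks degradation.
5. **Silence all three IP3 receptors together,** since even 5 µM may act off-target. Single knockdowns leave clearance intact. Use microscopy, as blots can miss the defect, and give the knockdown a flux control.
6. **Claim a Ca²⁺ requirement only when this independent test agrees.**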